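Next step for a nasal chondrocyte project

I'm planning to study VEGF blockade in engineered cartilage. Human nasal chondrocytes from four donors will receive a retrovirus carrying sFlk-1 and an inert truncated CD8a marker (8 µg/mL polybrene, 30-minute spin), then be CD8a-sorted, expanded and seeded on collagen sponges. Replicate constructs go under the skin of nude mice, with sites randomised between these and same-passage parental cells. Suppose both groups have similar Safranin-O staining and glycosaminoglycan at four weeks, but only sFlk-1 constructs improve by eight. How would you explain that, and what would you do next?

Let's list what the sFlk-1 cells meet that the parental cells don't. Polybrene is a polycation that binds sulfated glycosaminoglycans and can slow proliferation, but the exposure comes before washing, expansion and nearly all matrix deposition. The spin is brief and mild. Integration sites are scattered across a polyclonal population, truncated CD8a lacks its signalling tail, and the sorting antibody is diluted away as the cells divide. Both groups share the collagen sponge.

Could transduction and sorting still select better cartilage makers? Retrovirus favours dividing cells, and equal passage needn't mean equal doublings. But extra doublings and handling usually reduce chondrogenesis, and a difference in starting capacity should already show at four weeks. To explain our result, the effect would have to be beneficial, hidden for a month and shared across donors. That is unlikely.

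We might also wonder whether secreted decoy reaches control constructs in the same mouse. Its concentration should fall steeply away from a small implant, and any spillover would narrow the difference, so it can't account for the improvement.

The timing fits the intended mechanism well. Both groups start out equally able to lay down matrix. Under the skin, though, they sit in vascular tissue, and nude mice still have endothelial cells and macrophages that respond to VEGF. Over several weeks, ingrowth brings oxygen and proteases into immature cartilage, while a protected construct stays avascular and keeps accumulating proteoglycan.

Our best explanation is therefore that VEGF blockade supports maturation and matrix retention by keeping host vessels out. Next, we'd stain the four- and eight-week sections for mouse CD31, macrophages, human cells and collagens II and X, expecting fewer vessels and more stable human cartilage with sFlk-1. We'd also compare the groups in vitro, where similar matrix production would support a host-mediated effect over an autocrine one. A CD8a-only arm can accompany the next implantation as confirmation.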